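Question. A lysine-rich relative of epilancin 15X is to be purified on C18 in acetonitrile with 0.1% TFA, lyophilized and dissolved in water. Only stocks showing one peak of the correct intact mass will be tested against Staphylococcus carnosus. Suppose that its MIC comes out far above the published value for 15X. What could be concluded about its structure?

Model answer. Degradation is the obvious worry, but the purity and mass requirements screen out damaged stocks. Less obviously, a highly charged molecule goes from purification to assay with only drying in between. Drying cannot strip away the ions that balance its charge, so the result describes one particular salt.

Here that salt is the trifluoroacetate. In epilancin 15X it raises the MIC markedly, for unknown reasons, even at levels too low to affect bacteria directly. The relative may suffer likewise, and its structure would take the blame for its preparation. No structural conclusion is yet justified.

The trifluoroacetate should be removed before potency is judged. Reserve a little peptide, and lyophilize the rest from 2 mM HCl at least three times. Only then dissolve it in water and measure its concentration. Test both salts at matched molarity, with replicates. If the counterion is responsible, the chloride should give a consistently lower MIC, by more than one twofold step.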